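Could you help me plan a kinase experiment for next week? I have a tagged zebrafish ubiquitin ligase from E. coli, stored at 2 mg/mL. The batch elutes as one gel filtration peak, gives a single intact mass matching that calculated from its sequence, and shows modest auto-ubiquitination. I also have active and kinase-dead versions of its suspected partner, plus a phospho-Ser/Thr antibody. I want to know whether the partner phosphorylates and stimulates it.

A quick comparison can understate a kinase's effect when E. coli has already phosphorylated the substrate. However, each phosphate adds about 80 Da, and your intact mass shows unmodified protein, so you can skip phosphatase pretreatment.

Incubate the ligase directly with active or kinase-dead partner and ATP in kinase buffer for one hour at 30°C. Normalize phospho-signal to the tag, then compare activity using equal ligase amounts, checking that the kinase is not itself ubiquitinated. Increases in both readings with active partner support phosphorylation and stimulation in vitro.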